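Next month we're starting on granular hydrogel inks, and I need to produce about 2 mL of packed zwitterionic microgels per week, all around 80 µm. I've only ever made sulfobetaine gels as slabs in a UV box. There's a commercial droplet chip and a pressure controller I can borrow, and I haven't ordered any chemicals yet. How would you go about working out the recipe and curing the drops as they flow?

I'd adapt your slab recipe to a fast photoinitiator and cure the drops in a coil of tubing downstream of the chip. Start with 30% w/v sulfobetaine methacrylate, 2 mol% methylenebisacrylamide relative to monomer, and 0.5% w/v LAP in PBS, since salt keeps the polymer hydrated. Don't substitute water-dispersible TPO at that loading, as the powder is mostly surfactant and can make the junction jet. Also order HFE-7500 oil with 2% fluorosurfactant, perfluorooctanol for breaking the emulsion, FEP tubing and a 365 or 405 nm LED. Mineral oil with 2 to 4% Span 80 is cheaper, but takes more washing.

First, cast small slabs at 1, 2 and 4 mol% crosslinker and compare their stiffness and swelling in your final buffer. Then vortex your favourite into the oil, expose it and check that the particles survive in PBS. Oxygen inhibits droplets far more than slabs, so this is the better test of cure time.

Use a fluorophilic chip with a junction of about 70 to 100 µm, filter both phases, and adjust the pressures to give roughly 5 µL/min aqueous and 20 µL/min oil. Allow for swelling: if the gel doubles in volume, you need 63 µm drops. Around 2 mL of precursor, or seven hours of running, should cover your week including losses.

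At those flows, 50 cm of 0.5 mm bore tubing gives about four minutes of exposure. Start near 20 to 50 mW/cm², enclose the lamp, and shield the chip and precursor with foil so the junction doesn't gel. Sparge the oil with nitrogen beforehand and run the controller on nitrogen if you can. If the beads dissolve on washing, lengthen the coil and flush its enclosure with nitrogen too. If it keeps clogging, collect the drops and cure a shallow layer under nitrogen in your UV box, which is perfectly practical at this scale.

Release the beads with 20% perfluorooctanol in HFE-7500, wash five times in PBS, and size them after overnight swelling. Pack them identically each time, say 3,000 g for ten minutes, because packing strongly affects printing.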